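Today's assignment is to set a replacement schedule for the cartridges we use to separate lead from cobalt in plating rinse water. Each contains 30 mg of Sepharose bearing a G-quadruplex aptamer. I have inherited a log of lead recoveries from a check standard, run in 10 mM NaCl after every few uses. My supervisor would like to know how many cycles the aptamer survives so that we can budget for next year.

Would this check notice if the aptamer stopped working? It might not. With so little salt, even DNA that cannot recognise lead will retain it, along with cobalt. A flat recovery trend could therefore outlast the separation we need. The schedule has to rest on a check that suppresses nonspecific retention.

The essential change is to run that check in plain 5 mM MgCl₂ (1.02 g of hexahydrate per litre), adjusted to pH 6.0. Potassium saline would be a poor substitute, as it can clear cobalt while lead still clings to any DNA.

I'll start a fresh aptamer cartridge beside one carrying alternating guanine and thymine. First, each gets 5 mL of the magnesium solution to flush out storage liquid and leftover EDTA. Next comes 1 mL of the same solution containing 30 ng each of lead, cobalt and cadmium, with its pH corrected after the standards go in. Then comes a 5 mL wash with the magnesium solution, which I won't shorten because it helps clear the background. All these liquids stay at 4 °C.

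To release the lead, I'll switch to room temperature and add 250 µL of 1 mM EDTA, pH 6.0, three times, pausing seven minutes per addition. Rushing would leave lead behind and mimic wear.

I'll analyse flow-through, wash and eluate for all three metals, taking 100 × concentration × fraction volume / mass loaded as the recovery. A healthy cartridge should deliver about four-fifths of its lead to the eluate with little of either competitor, and the control about a tenth. If the control starts much higher, I'll extend the wash or re-examine the medium.

I have no established lifetime to rely on, so I'll repeat this check as both cartridges go through real rinse-water cycles. Replacement should come before the gap between them narrows, or cobalt carryover rises, beyond normal replicate scatter.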